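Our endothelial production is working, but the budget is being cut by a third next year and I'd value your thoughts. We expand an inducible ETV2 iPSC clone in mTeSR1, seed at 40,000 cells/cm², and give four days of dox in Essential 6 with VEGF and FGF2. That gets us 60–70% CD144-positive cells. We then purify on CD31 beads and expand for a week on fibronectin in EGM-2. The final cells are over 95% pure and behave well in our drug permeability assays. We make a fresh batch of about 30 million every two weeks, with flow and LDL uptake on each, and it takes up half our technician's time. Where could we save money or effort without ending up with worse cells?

Your biggest saving is probably to stop making a fresh batch every two weeks. I'd make about 220–250 million cells once a quarter, freeze them in assay-sized vials, and thaw as needed. Going from 26 runs a year to four cuts repeated setup and testing, and lets you stop feeding iPSCs between campaigns. Medium and bead use still scale with cell number, so expect a larger saving in labor than in consumables.

Test freezing on part of your next batch first. Freeze a few days into expansion in 10% DMSO at 1°C per minute, store in liquid nitrogen, and allow two to three days of recovery after thawing. Compare baseline permeability and reference drug results against fresh cells, with acceptance limits set beforehand. If two or three batches pass, scale up through one intermediate run, and always qualify a new lot before the old one runs out.

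Next, I'd try to improve the 60–70% conversion, which the insulin in Essential 6 and sparse seeding may both be limiting. Pilot 100,000, 200,000 and 300,000 cells/cm² with three days of dox in plain DMEM/F12, which is cheaper, and omit VEGF and FGF2. You'll need more starting iPSCs, as numbers fall during induction and recover in expansion. This doesn't work in every lab or clone, so check purity, cost per final cell and barrier function against your current process. If it doesn't help, pilot two days of about 6 µM CHIR99021 before dox, since mesoderm often converts more completely. If you consistently exceed 90% and still finish above 95% after expansion, you could drop the beads. Until then, keep them, because a few contaminating cells can make a monolayer leak.

For smaller savings, run flow and a barrier test on one thawed vial per lot, and reserve LDL uptake for process changes. Try halving the fibronectin and titrating any VEGF you still use, one at a time, and get bulk quotes for growth factors. Essential 8 or homemade B8 can cost less than mTeSR1, but switching matters little once iPSC culture is occasional. I'd keep EGM-2 and avoid extra passages, since changes there are likeliest to alter the barrier.

If frozen cells underperform, freeze straight after purification and do the full week of expansion after thawing. Cost one current batch before committing, because whether banking alone saves a third depends largely on whether technician time comes out of this budget.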